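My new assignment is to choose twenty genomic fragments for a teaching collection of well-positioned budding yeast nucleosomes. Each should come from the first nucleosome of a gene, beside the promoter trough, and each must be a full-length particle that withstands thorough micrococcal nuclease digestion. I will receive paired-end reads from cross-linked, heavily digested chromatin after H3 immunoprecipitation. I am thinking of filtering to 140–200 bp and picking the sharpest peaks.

I should consider what that filter loses. Lightly digested, cross-linked yeast chromatin gives shorter histone-associated fragments at many apparently empty promoters, which would matter if I were declaring those promoters free of histones. My job, though, is to select full-length particles that survive heavy digestion, and the filter captures precisely those. Nothing in my choice depends on what lies in the neighboring trough. I will keep the 140–200 bp fragments, rank well-covered first nucleosomes by how tightly their fragment midpoints cluster, and take the best twenty.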